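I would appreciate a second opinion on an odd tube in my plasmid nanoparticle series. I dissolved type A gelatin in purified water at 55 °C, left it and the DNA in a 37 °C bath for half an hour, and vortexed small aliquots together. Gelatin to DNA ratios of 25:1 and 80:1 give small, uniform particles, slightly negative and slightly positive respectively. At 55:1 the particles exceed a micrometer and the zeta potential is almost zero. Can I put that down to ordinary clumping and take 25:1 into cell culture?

Yes, go ahead with 25:1. Particles with almost no net charge repel one another too weakly to stay apart, so your reading of the odd tube is the natural one.

Oversized particles can also arise when plasmid is added to gelatin that is still near 55 °C, and a series made that way should be repeated with cooler solutions. Your solutions spent half an hour at 37 °C before they met, so that cause is absent and your series stands. Continue as follows.

1. Prepare gelatin at 2.5 mg/mL and plasmid at 100 µg/mL in purified water at around pH 6. You do not need salt.
2. Dissolve and equilibrate just as you did before. Add the DNA to an equal volume of gelatin, then vortex for one minute on the highest setting.
3. Confirm that the new batch is slightly negative, with a diameter of roughly 150–200 nm and a polydispersity index close to 0.2.
4. Because the particles are going into medium, give them four cycles of 30 minutes at 55 °C followed by 5 minutes at 0 °C. This is thought to gel complexes that already exist, and it spares the plasmid exposure to a chemical crosslinker. Set aside an untreated portion.
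5. Count both portions by nanoparticle tracking before and after four hours in medium at 37 °C. Expect better survival after cycling, although you may still lose more than half. Support for this treatment is limited, so the check is worth doing at your ratio.
6. Proceed to your cell experiment with your usual controls.

If you later want another ratio, measure it directly, since two good ratios say little about those between them. A different gelatin or buffer would call for fresh temperature and ratio screens, but nothing in your present data does.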